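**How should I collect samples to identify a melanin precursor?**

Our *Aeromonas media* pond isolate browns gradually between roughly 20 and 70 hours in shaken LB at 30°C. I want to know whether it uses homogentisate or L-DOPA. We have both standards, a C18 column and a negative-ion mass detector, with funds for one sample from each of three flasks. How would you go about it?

**Best answer**

Most people would worry about confusing the two peaks, but your detector distinguishes them, at m/z 167 and 196 respectively.

The harder problem is that you get one glimpse of a lengthy process, and early products may not survive to be seen. Immunologists meet this with monkey blood cells: if they block secretion too late, a brief burst of interferon has already escaped and the cells appear unresponsive.

Your fleeting product would be homogentisate, probably removed by oxidation. A dark culture could yield only L-DOPA, which occurs even in unpigmented *Aeromonas*, and point you to the wrong pathway.

Collect each flask as soon as you see any browning. Don't allow extra time, because homogentisate can be almost gone twelve hours later while the colour is still building. Pellet the cells, add 100 µL of glacial acetic acid per mL of supernatant, centrifuge again and freeze at −20°C.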